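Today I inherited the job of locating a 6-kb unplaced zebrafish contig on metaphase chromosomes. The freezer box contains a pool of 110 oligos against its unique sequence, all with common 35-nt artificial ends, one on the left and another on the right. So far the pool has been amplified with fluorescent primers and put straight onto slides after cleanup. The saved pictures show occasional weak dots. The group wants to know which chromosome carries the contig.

With so few targets, I need more dye on each bound molecule. The primer supplies one, and the artificial ends can recruit labelled secondary oligos.

How many kinds of end are there? My first count was two, A and B. But this is PCR product, and the opposite strand also hybridizes, bringing the reverse complements of A and B. That makes four, so I need four secondaries. With two dyes on each, the most a strand can carry is 1 + 2 × occupied flanks. Two secondaries average three dyes per strand at best, while four allow five.

It feels wrong to put complementary oligos in one tube. Some may pair up, but that should not erase the advantage, whereas leaving two out guarantees that half the sites stay bare.

Here is what I will do.

1. I will drop the 2 nt nearest the genomic segment from each flank sequence to make space for the dye.
2. I will order those two 33-mers and their reverse complements, with the primers' fluorophore on both ends, and combine them as a 10 µM working solution.
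3. I will amplify the pool with labelled 20-nt flank primers and column-purify it. Exonuclease treatment promises no clear extra brightness, so the product stays double-stranded.
4. I will put about 1 µL of probe and 1 µL of premix into our formamide, SSC and dextran sulfate mix, for 18–20 µL altogether.
5. I will denature that whole mixture, apply it to a denatured slide, leave it overnight at 37°C and wash normally. One hybridization is enough.

Support for this is narrow and comes from plant chromosomes, so I need to check it in fish. My first slides will get zero, two or four secondaries and identical exposures. I expect brightness to rise in that order, although probably not in the full 1:3:5 ratio. Then I will adjust amounts against background before assigning the contig.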